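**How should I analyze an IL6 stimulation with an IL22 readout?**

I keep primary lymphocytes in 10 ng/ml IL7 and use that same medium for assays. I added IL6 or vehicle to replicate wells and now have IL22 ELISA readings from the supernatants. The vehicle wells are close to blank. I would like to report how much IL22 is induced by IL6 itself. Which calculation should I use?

**Best answer**

You need wells without IL7 first. IL7 can induce almost no IL22 by itself yet amplify the response to IL6. That boost occurs only in stimulated wells, so subtracting vehicle leaves it credited to IL6.

Wash the cells thoroughly, and prepare cells and stimuli in IL7-free medium. Test 0, 1, 10 and 50 ng/ml IL6, each with and without your usual IL7. Keep the low doses, since saturation can hide synergy, and give both arms a positive control, such as IL23 for ILC3s. At 24 hours, measure IL22 and count viable cells. For each dose, calculate:

- A = IL6 alone − vehicle
- B = both cytokines − IL7 alone

A answers your question. If B − A is positive across independent preparations, the response is more than additive.

Dying cells can mimic this, so recalculate per viable cell and check the IL7-free positive control. If cells deteriorate, shorten the assay, or use minimal IL7 and report the response as conditional on it.

The evidence comes from one mouse lymphoma line, so your cells may differ. An early negative could miss later enhancement, and washing may not erase priming.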